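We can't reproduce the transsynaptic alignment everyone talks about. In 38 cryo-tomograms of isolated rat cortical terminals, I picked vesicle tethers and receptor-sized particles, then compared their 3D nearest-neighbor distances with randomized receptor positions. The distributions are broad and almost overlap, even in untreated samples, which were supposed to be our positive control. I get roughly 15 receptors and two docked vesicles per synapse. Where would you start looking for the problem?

I'd start with the distance metric. A 3D tether-to-receptor distance includes the gap across the cleft, which masks lateral alignment. With 30 nm of axial separation, lateral offsets of 0 and 15 nm give distances of just 30 and 34 nm, a difference easily buried by variation in cleft width. Isolation may add to that variation, since terminals with an open postsynaptic patch can have wider clefts than those with a sealed compartment. Project tethers and receptors onto the postsynaptic membrane, measure lateral offsets, and check whether open and sealed terminals agree before pooling them.

Next, check the null and your power. Randomize about 1,000 times within each synapse, only over membrane where you could have picked receptors, ideally shifting the pattern as a whole to preserve clustering. Combine effects per synapse, since tethers on one vesicle aren't independent and you have only about 76 docking sites.

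The quickest diagnostic is to plant alignment in your own geometries, with realistic scatter and missed picks, and run both metrics. If only the lateral one recovers it, switch. If neither does, the simulation can tell you how many synapses you need.

If both do, examine the picks, because receptor-sized particles include other proteins. Check that a subtomogram average looks like a glutamate receptor, and repick a subset blind.

Untreated terminals aren't a guaranteed positive control, though. Much of the nanocolumn evidence concerns RIM and PSD-95 clusters in super-resolution images, which needn't imply one-to-one tether and receptor pairing. STORM or STED of that pair would test whether your prep retains alignment.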